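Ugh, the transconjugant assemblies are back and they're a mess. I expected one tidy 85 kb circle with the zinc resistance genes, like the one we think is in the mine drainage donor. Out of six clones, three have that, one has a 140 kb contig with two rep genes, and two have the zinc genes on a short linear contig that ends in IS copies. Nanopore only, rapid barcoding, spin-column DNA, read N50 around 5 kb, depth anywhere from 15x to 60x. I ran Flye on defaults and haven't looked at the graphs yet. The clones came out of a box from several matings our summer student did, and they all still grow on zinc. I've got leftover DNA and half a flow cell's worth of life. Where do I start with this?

Start with the graphs: open each assembly_graph.gfa in Bandage, with assembly_info.txt for circularity and depth. The two linear contigs are probably repeats your short reads couldn't resolve, while the 140 kb one could be a real cointegrate.

Next, map every clone's reads to both its own assembly and your best 85 kb circle with minimap2. For the linear pair, even coverage around the circle without clusters of clipped reads suggests the same plasmid, badly assembled. Missing backbone, or reads running from the zinc region into chromosome, suggests transposition. Believe the 140 kb fusion only if several reads span each junction, anchored in unique sequence on both sides. Otherwise, suspect two plasmids joined at a shared IS.

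Check that each chromosome is the recipient's, since donors also grow on zinc, and match the clones to the student's mating records. If transfer was rare (around 10^-7 per donor or lower), different recipient strains may have yielded different products. That doesn't happen with every donor, so if real differences track the recipient, confirm with parallel matings from one donor culture. Then drop reads under 1 kb and rerun Flye with --meta, using --nano-hq if the basecalls are high accuracy.

Save the flow cell for unresolved clones and the donor, whose plasmid is still an assumption. The leftover DNA will give similarly short reads, so make gentle high molecular weight preps from single colonies, aiming for an N50 above 15 kb and about 50x depth.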